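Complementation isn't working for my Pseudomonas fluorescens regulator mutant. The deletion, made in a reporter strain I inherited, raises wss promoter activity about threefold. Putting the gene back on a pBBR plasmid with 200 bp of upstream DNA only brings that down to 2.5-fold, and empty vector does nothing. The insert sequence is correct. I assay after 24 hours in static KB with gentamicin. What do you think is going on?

My first suspicion is that much of the increase comes from a second mutation. Static KB strongly favors wrinkly spreaders in P. fluorescens, and mutations in wsp, aws or mws raise cyclic di-GMP and cellulose production in a way your gene wouldn't reverse. One could have arisen during construction, or been present in part of the inherited stock. Streak the parent, mutant and complemented strain on KB and Congo red agar, both from the freezer and after the assay. Wrinkled colonies from the freezer suggest an existing mutation, while a mixture appearing afterward suggests selection during the assay. Also confirm the reporter strain's genotype, because a fusion that disrupts wss would hide that morphology, and some reporters were built in wrinkly backgrounds.

The next possibility is poor expression from the plasmid. The 200 bp may miss the promoter, particularly if the gene sits inside an operon. Check the transcript by RT-qPCR, and if it is low, use the operon's promoter or an inducible one. Too much regulator can also spoil complementation, so a single copy delivered by mini-Tn7 is the cleanest version. Use the same RNA to check neighboring genes, since a polar deletion would need those restored or an in-frame replacement.

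The assay itself could also be masking rescue. By 24 hours, mat and broth cells experience very different oxygen levels, and plasmid-free cells may persist in a mat despite gentamicin. Plate dispersed cells with and without the antibiotic, and repeat the assay in shaken exponential cultures and at an earlier static time point. Include the parent with empty vector so that every strain sees gentamicin. Until it replicates, I wouldn't count 2.5-fold versus threefold as partial rescue.

Start with the streaks and shaken assay, which take only a few days. The decisive test is restoring the gene at its native locus. If activity stays high, sequence the mutant and its parent, then rebuild two or three independent deletions in a verified background.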